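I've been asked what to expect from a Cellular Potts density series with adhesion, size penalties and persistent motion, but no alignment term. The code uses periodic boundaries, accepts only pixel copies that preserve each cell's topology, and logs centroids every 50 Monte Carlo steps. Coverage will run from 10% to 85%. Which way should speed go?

Pile-ups at the walls would be the common concern, but a periodic lattice has no walls. What catches my attention is that collections of pixels are being pushed through a crowd and observed only by their centres. Such models can speed up with density, probably because cells split and filter through neighbours that ought to stop them.

That requires a move that divides a cell into separate pieces. Splitting changes topology, and this code accepts no such copy, so cells that start whole remain whole at every coverage.

I therefore expect obstruction to slow them, although the run must decide, and a rise couldn't be blamed on fragments. I'll run the series as written, discard equilibration, and read speed from the centroid tracks.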